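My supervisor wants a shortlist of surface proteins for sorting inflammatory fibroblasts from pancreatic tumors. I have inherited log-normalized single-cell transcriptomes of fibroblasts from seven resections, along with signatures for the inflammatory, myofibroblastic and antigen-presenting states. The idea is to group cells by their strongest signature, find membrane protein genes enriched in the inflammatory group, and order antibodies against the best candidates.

Wrong groups would mean wrong antibodies. Standard binned scoring mismatches controls for abundant markers, biasing each signature differently, so one fibroblast state could swallow the others.

Adjusted Neighborhood Scoring therefore comes first. I'll sort genes by their mean across all resections and exclude markers ranking 1 to 50. Every other marker gets the run of 100 consecutive genes, skipping its signature, that averages nearest its own mean. Per cell, I'll average the differences between markers and their control means. I'll group by the winning signature, then search for surface candidates.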